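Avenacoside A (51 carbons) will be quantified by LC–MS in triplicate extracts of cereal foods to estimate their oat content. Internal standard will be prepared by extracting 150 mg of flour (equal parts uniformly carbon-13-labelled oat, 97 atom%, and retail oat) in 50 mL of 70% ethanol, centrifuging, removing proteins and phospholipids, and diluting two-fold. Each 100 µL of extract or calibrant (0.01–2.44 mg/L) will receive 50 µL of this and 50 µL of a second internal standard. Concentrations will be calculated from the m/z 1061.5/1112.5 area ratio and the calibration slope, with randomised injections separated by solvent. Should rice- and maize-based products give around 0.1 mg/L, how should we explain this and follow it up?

Rice and maize are not expected to make avenacoside A, so the signal must come from oat contamination or from the method. The internal standard is the first candidate. Its labelled oat contributes essentially nothing at m/z 1061.5, since at 97 atom% a molecule with 51 unlabelled carbons is vanishingly rare. However, half the flour is retail oat, which supplies ordinary avenacoside A to every vial.

The amount can be estimated. Extracting 75 mg of retail oat in 50 mL and diluting two-fold gives 0.75 g of oat per litre. Adding 50 µL to 100 µL of sample is equivalent to 0.375 g/L in that sample. At a rough avenacoside A content of 0.3 mg/g, this yields about 0.11 mg/L, matching the suspected result and about ten times the lowest calibrant.

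The calibrants receive the same addition, so it appears as a positive intercept while leaving the slope intact. Dividing the area ratio by the slope alone leaves this offset in every result. Solvent injections will look clean because they contain no internal standard. Carryover or real oat contamination is possible, but either should vary between injections or products, and neither readily explains a uniform level.

A reading near 0.1 mg/L should therefore be attributed to the internal standard and not reported as oat content. The test is to run extraction solvent with both internal standards, which should give about 0.1 mg/L, and rice and maize extracts without them, which should give no peak. All results, including those for oat foods, should be recalculated by subtracting the intercept or zero-calibrant ratio, with the quantification limit reassessed from the scatter of that blank. Preparing the standard from labelled oat alone would restore low-level sensitivity. Only a signal clearly above the blank would justify investigating cross-contamination of the products.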